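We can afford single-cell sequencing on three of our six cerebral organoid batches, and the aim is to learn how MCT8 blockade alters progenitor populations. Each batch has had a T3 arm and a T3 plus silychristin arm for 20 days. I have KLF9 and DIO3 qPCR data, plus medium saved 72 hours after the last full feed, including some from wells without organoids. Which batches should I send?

Send the batches in which silychristin clearly reduced T3 consumption without shrinking the organoids or increasing apoptosis. For each arm, divide the remaining T3 by that in organoid-free medium and subtract the result from one. Check by LC-MS/MS that 3,3′-T2, as a share of 3,3′-T2 plus 3′-T1, stays near the T3-only value, since a large rise points toward deiodinase inhibition.

Selecting for lowered KLF9 or DIO3 could discard your properly blocked batches. Over weeks with T3, both silychristin and deiodinase inhibition can increase these transcripts, for reasons still unknown.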